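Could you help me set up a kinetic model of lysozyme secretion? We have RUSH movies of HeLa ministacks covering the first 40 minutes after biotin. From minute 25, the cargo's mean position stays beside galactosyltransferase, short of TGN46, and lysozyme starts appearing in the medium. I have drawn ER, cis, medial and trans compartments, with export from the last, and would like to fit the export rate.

Establish the exit compartment before fitting. Incoming cis cargo and cargo concentrating in the trans-Golgi network (TGN) can average to your trans position, so your rate could describe the wrong step.

Record for at least 60 minutes, until the ER empties, watching for movement towards TGN46. Use immunogold electron microscopy at 30 minutes to look for separate cis and TGN pools. Add a furin site and test whether secreted lysozyme is cleaved while cellular protein stays mostly intact. If these agree, model export from the TGN. Other groups' findings are mixed, making your own checks essential.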